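Dear colleague,

How much does the word "specific" promise? The mouse line Ucp1-CreERT2 deletes genes in brown fat, and tests on the obvious organs suggest that it acts nowhere else. A broad fluorescent survey, however, reveals activity in a few cells of the choroid plexus, a brain structure that hardly anyone dissects.

A claim of specificity extends only to the alternatives examined. With that in mind, consider your proposal.

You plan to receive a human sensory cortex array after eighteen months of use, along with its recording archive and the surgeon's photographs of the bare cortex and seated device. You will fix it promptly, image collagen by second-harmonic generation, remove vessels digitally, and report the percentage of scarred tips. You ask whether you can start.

You too are letting one label vouch for one tissue, and any overlooked neighbour bearing that label will be credited to your target. Your equivalent of the choroid plexus is the pia, which is collagenous in perfect health. The mouse exception is small, but pia can come away during explantation and cover much of an array. You could report widespread fibrosis on tips that had been sitting in cortex.

Surveying more collagen won't distinguish the two, so please keep those vessels as your independent identifier. Collect tiled stacks before cleaning, and trace the vessels looking at the tips. Put the electrode grid on the bare-cortex photograph and overlay the mirrored traces, checking that shifted versions fit worse. Agreement indicates pia, although experience with this test is slight and scar may coexist.

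Next, open the recordings for that region. Large spikes lasting into late sessions argue that the tips penetrated and the pia moved at removal. Poor recordings leave that open. Exclude pial tissue, and give your percentage both with and without the electrodes you cannot resolve.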